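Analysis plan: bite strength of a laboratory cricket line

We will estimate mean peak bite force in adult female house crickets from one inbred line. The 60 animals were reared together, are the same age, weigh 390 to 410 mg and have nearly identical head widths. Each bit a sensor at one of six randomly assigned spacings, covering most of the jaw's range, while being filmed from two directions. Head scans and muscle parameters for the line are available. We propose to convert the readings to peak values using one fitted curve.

A single curve is appropriate for this sample. Separate curves become necessary when animals span a range of sizes, because the most favourable opening angle may change with size, and a pooled correction can then distort a scaling exponent in either direction. Our crickets have practically the same mass and head width. They form one size class, so we will proceed as proposed.

1. We will digitise the joint axis, point of contact and opening angle θ for every bite.

2. Each force will be divided by the cosine of its misalignment with the sensor axis, then multiplied by the ratio of contact to tip out-lever, both taken perpendicular to the joint axis. Any variation in sensor leverage will be removed by calibration.

3. Rotating the scanned mandible will give fibre length L, pennation angle φ and effective in-lever Li at each opening. The scans also provide muscle volume V and out-lever Lo.

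4. We will fit all bites together by nonlinear least squares to

   F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

   Peak stress σ and shape β will be fixed at the line's values. The free parameter will be the angle at which fibres reach their optimal length, Lopt.

5. Each standardised reading will be divided by the curve's relative height at that angle, with the maximum set to one. We will report the mean of these values, with a confidence interval obtained by resampling animals and repeating the fit.

6. We will confirm that the adjustment reduces scatter and leaves no residual pattern with opening angle. A remaining pattern will prompt a review of the geometry and muscle parameters.

The estimate will assume maximal activation and negligible passive forces, and agreement with the curve will not be presented as independent validation. It will apply to females of this line and size.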